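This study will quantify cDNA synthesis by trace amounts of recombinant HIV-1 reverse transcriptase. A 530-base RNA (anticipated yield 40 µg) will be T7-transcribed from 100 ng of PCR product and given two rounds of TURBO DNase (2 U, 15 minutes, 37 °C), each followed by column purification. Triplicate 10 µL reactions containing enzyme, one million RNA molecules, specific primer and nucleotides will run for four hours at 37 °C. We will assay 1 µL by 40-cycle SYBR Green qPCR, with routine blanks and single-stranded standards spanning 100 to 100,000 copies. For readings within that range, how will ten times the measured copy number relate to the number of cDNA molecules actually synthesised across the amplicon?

The qPCR counts any amplifiable template, so the useful question is what you would see with no reverse transcriptase activity at all.

Surviving PCR product is the obvious candidate, but the numbers are reassuring. Making 40 µg of RNA from 100 ng of duplex gives roughly 800 transcripts per template. The 100,000 RNA molecules entering each qPCR would therefore bring about 125 duplexes, or 250 single-strand equivalents, even without digestion. Two DNase rounds should remove well over 99%, leaving a few copies at most. To matter at your lowest standard, around a tenth of the DNA would have to survive both rounds.

The qPCR polymerase could also copy the RNA itself, since Taq has weak reverse transcriptase activity. Matching your lowest standard would require converting about one RNA in a thousand, which is unlikely in an ordinary magnesium-based, hot-start mix. A blank containing RNA but no reverse transcriptase checks both sources.

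For readings between 100 and 100,000 copies, ten times the measured number should approximate the cDNA molecules synthesised across the whole amplicon, or roughly 1,000 to one million per reaction. Your single-stranded standards match the first-strand product, so no twofold correction is needed.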